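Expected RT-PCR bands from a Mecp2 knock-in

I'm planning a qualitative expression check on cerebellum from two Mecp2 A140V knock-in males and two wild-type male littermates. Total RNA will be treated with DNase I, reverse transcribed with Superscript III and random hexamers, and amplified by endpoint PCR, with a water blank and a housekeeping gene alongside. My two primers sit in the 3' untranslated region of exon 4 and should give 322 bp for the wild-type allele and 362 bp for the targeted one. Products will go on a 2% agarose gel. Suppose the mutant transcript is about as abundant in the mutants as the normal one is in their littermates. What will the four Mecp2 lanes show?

Mecp2 is X-linked, so each male has one allele, and I have no competition between alleles or mixed heteroduplexes to consider. Random hexamers will cover the long 3' untranslated region, and the 40 bp difference, about 12%, should resolve on 2% agarose without much affecting amplification.

Both primers lie in one exon, so I do wonder about genomic DNA, which would give the same sizes. Each cell supplies one genomic copy against roughly ten or more transcripts. If extraction and DNase together remove even 99% of the DNA, and reverse transcription captures a tenth or more of the transcripts, cDNA leads by roughly a hundredfold or more. DNA would matter only if removal largely failed or cycling were excessive, and even then it would add to the same band. A no-RT reaction would document this, which the water blank cannot. Endpoint PCR may also plateau, hiding modest differences in abundance, but that is acceptable for a qualitative check.

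I expect a single 362 bp band in each of the two mutant lanes and a single 322 bp band in each of the two wild-type lanes, all of broadly similar brightness. The mutants should have no 322 bp band.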